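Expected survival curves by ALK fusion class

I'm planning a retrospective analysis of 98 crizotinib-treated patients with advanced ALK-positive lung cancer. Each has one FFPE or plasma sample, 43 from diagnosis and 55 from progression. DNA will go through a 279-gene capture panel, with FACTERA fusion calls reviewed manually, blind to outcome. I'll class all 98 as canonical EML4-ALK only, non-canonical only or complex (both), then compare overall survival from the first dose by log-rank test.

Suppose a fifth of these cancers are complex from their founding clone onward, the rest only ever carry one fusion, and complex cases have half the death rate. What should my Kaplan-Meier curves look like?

The first thing to weigh is whether sampling at progression changes anyone's class. If a second fusion arose during treatment, longer survivors would have more chance to become complex, manufacturing a benefit. Under your assumptions, none is acquired. Loss is also unlikely, since founding fusions are inherited by resistant subclones, and crizotinib resistance usually involves kinase mutations, amplification or bypass signalling.

Detection can run short in plasma. Roughly 10 ng of DNA supplies 3,000 haploid genomes, so a junction at 1% gives about 30 molecules before library losses, while one at 0.1% gives three. Missing one fusion in a quarter of complex cases would move about five patients into a group of 78, barely shifting its curve. Low shedders may live longer, so check class against sample type, but erasing a twofold effect would take heavy, selective misclassification.

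The 55 patients sampled at progression also had to survive until sampling. That lifts the early part of every curve, but should do little to their separation unless sample timing differs markedly by class. Delayed entry at the sampling date, stratified by timing, is a useful check.

You should see the complex curve, with about 20 patients, above the two single-fusion curves, which should roughly overlap. When they reach 50% survival, it should be near 71%, with about twice the median if hazards are steady, though follow-up may end before that median is reached. With roughly 60 deaths, power for complex versus the rest is only about 50%, so visible separation could easily miss log-rank significance.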